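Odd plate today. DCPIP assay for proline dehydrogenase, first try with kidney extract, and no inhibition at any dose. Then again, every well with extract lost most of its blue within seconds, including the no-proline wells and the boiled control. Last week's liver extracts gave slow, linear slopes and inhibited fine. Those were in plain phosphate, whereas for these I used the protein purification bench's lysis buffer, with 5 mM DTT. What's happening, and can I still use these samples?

The DTT is almost certainly responsible. It reduces DCPIP directly, and even after a tenfold dilution you would have 500 µM DTT against a typical 50 to 100 µM dye. Bleaching without proline and after boiling fits a chemical reaction, so this plate tells you nothing about kidney PRODH or its inhibition.

The extracts are probably still usable, provided they have stayed cold and the buffer wasn't denaturing. I'd rescue one aliquot first:

1. Confirm the cause by adding lysis buffer alone to the assay mix, at the volume you used for extract. It should bleach within seconds, while phosphate leaves it blue.

2. Remove the DTT with a spin desalting column equilibrated in last week's cold phosphate buffer. Two passes are safer, because even a few percent carryover consumes noticeable dye. If the lysis buffer contained detergent, keep a little in the exchange buffer, since PRODH is membrane associated.

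3. If the extract is a cloudy, detergent-free suspension, pellet and wash the membranes instead, as a column may trap them. Use about 10,000 g for 10 minutes for intact mitochondria, or 100,000 g for 45 minutes for fragments. Cold dialysis with two or three buffer changes also works, though it may cost some activity.

4. Remeasure protein, then test two or three amounts of extract with no-proline and boiled controls. You want a nearly flat boiled control and a linear, proline-dependent slope that scales with protein.

5. Repeat the inhibitor series, subtracting the no-proline rates. Include an active liver extract, and put some through the same cleanup so you can tell whether the procedure loses activity. If you are using S-5-oxo-2-tetrahydrofurancarboxylic acid and clean kidney extract still resists it, try tetrahydro-2-furoic acid (THFA), which is more dependable in mouse kidney mitochondria.

Don't try to subtract the DTT background or overwhelm it with extra dye, because there is too much to leave a usable absorbance range. I'd also avoid quenching with N-ethylmaleimide, which can modify the enzyme's cysteines.

If little activity survives, prepare fresh kidney extracts in plain phosphate, ideally from isolated mitochondria, and keep the DTT samples for western blots.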